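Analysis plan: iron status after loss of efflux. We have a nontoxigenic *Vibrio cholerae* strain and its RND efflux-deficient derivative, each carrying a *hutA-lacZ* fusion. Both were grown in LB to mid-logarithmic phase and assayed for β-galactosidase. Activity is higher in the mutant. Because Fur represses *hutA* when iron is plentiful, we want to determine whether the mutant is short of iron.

Adding iron is the usual first test, but it cannot decide this. Efflux loss activates the Cpx stress response, which induces *hutA*, and either adding iron or removing siderophore synthesis switches Cpx off.

We will instead calculate mutant-to-parent ratios for *hutA*, *irgA*, *tonB1* and *vibF*, then repeat with *cpxR* deleted from both strains. In LB, we expect only *hutA* to rise, and only with CpxR present. We will report that pattern as Cpx activation without evidence of iron limitation. Several targets remaining elevated without CpxR would support Fur derepression.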